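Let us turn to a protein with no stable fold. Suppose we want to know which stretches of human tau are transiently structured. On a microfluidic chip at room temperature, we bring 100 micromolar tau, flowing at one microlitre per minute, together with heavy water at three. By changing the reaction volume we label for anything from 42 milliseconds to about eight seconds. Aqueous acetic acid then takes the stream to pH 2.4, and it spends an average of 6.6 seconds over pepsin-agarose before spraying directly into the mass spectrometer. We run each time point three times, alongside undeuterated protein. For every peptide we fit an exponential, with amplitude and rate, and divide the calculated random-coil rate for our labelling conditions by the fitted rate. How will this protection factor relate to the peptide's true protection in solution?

We might wonder whether deuterium lost after the quench could make tau look more protected than it is. At pH 2.4 and room temperature, typical backbone amides exchange over minutes to tens of minutes, so in 6.6 seconds we expect to lose roughly a few percent of the label at most, with perhaps some further loss in the ion source.

More importantly, every labelling time is followed by the same quench and digestion. A given amide therefore loses the same fraction of its deuterium whether we labelled for 42 milliseconds or eight seconds. This lowers the height of the uptake curve without changing how quickly it approaches its plateau. Because we fit amplitude and rate separately, the amplitude absorbs the loss, just as it absorbs the 75% ceiling set by our one-to-three mixing. Unequal losses among residues could slightly alter their weighting within a peptide, but with so little loss the effect on the rate is minor.

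Our time window also suits the protein, since unprotected amides near neutral pH exchange in roughly tenths of a second to seconds.

We can therefore expect the calculated factor to be a good estimate of the peptide's protection in solution, averaged over its measurable amides and not appreciably inflated by back-exchange. Values near one indicate coil-like stretches, and values reproducibly several times higher indicate transient structure.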